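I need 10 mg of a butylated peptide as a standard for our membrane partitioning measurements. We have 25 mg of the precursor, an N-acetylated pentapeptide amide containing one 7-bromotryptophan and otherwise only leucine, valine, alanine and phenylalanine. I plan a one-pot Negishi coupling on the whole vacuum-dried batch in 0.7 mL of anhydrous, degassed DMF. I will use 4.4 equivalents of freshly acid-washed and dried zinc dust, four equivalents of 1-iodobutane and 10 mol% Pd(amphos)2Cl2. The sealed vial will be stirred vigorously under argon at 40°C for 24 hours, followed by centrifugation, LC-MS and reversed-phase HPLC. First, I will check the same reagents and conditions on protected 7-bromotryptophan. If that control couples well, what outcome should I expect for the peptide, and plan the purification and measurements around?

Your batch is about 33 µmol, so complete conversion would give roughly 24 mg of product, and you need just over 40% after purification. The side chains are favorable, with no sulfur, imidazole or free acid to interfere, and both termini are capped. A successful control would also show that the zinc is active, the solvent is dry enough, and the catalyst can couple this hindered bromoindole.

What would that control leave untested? It would not show that 25 mg of an uncharged, hydrophobic peptide can dissolve in 0.7 mL of DMF. Capped sequences like yours tend to associate, whereas the protected amino acid should dissolve easily. The consequences cannot be calculated, but experimental results indicate that poorly soluble pentapeptides give little product in neat DMF, often a third or less, with considerable debromination. Warming or extra reagents are not dependable remedies. They also suggest that the coupling tolerates DMSO and does well in a DMF-rich mixture, although that has been explored very little.

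As written, then, expect under 10 mg, mixed with starting bromide and debrominated peptide that you cannot simply couple again. I would switch to anhydrous, degassed 3:2 DMF/DMSO. Test 2.5 mg in 42 µL of DMF and 28 µL of DMSO, checking that it dissolves, with your existing reagent ratios at 40°C for 24 to 48 hours. Judge the LC-MS by the product peak itself, since loss of bromine also consumes precursor.

If that trial supports a recovery of roughly half, couple the rest in 0.38 mL of DMF and 0.25 mL of DMSO, and plan the HPLC around separating all three peptides.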